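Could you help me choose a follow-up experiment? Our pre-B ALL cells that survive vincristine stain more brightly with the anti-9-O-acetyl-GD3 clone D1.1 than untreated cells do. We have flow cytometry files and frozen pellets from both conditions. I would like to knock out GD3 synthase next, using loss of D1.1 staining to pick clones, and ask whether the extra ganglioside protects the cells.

The natural first move is to sort D1.1-dim knockouts, but you have not yet shown that the ganglioside increased. D1.1 recognizes sugars and also detects numerous proteins in pre-B ALL lysates, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Their share of your flow signal is unknown.

Start by splitting your pellets. Extract lipids from one portion without alkaline treatment, which removes O-acetyl groups, and measure 9-O-acetyl-GD3 by thin-layer immuno-overlay or mass spectrometry.

Lyse the remainder in 1% Triton X-100 at pH 7.4, and blot adjacent strips with D1.1 and anti-nucleolin. Protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. The expected sizes come mainly from one patient-derived line, and the nucleolin assignment is indirect for D1.1, so confirm it by blotting a nucleolin immunoprecipitate with that clone.

If the lipid rises in survivors, proceed and validate your clones by lipid analysis. Blot them too, because a knockout that also changes the protein bands cannot tie protection to the ganglioside alone.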